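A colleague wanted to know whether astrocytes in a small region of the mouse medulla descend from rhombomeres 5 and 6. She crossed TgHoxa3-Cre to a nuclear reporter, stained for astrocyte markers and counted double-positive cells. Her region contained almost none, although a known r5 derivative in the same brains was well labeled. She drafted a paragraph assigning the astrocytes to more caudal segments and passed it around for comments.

The draft claims more than this cross can show. TgHoxa3-Cre recombines r5 and rostral r6 but leaves out caudal r6. Descendants of those missed progenitors will lack label whether they become neurons or glia. Her control lies inside the covered territory, so it would look excellent either way.

She should repeat the count with MafB-Cre, which covers all of r6, and with Egr2-Cre, keeping the reporter constant. Because evidence on the boundaries is sparse, she should also compare matched embryos, measuring each domain's caudal reach from the Egr2-Cre r5 stripe.

For each mouse, she should divide labeled astrocytes by all astrocytes in the region. Label from all three drivers points to r5, label from both broader drivers without Egr2-Cre points to rostral r6, and label from MafB-Cre alone suggests caudal r6. She must exclude microglia, which express MafB, and check for late Cre expression in the astrocytes.

Only a negative result with verified full coverage would support an outside origin. For now, her paragraph should say that caudal r6 remains untested.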